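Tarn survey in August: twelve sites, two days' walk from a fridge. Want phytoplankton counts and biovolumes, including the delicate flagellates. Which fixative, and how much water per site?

Use acid Lugol's iodine and take 250 mL per site, about 3 kg altogether. It preserves flagellates well and needs no fridge.

1. Collect unfiltered water, since nets lose small cells. Take 500 mL from exceptionally clear tarns.
2. Fix immediately with 0.5 to 1 mL per 100 mL, to a tea colour.
3. Keep bottles dark and shaded. Amber glass is best, but plastic survives the walk better. It absorbs iodine, so top up if the colour fades and transfer to glass at home.
4. Settle 50 to 100 mL for Utermöhl counts, ideally within three months, and report that biovolumes come from fixed cells, which can shrink.

If you need scaled chrysophytes identified by electron microscopy, also fix 50 mL in 1% glutaraldehyde, wearing gloves and eye protection.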